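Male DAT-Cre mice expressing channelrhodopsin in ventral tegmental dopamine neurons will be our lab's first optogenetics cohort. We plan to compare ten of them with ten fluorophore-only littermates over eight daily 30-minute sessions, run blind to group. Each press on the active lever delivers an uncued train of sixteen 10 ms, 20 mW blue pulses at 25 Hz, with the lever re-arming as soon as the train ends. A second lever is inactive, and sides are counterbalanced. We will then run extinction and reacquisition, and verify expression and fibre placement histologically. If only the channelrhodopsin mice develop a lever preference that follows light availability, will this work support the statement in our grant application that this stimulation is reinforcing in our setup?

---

Presses on two levers are the raw data, and the claim is that one gets pressed more because it delivers stimulation. Could dopamine simply make the mice more active? General activation should raise pressing on both levers, although an aroused mouse might keep hitting whichever is nearest. With immediate re-arming, that could inflate the counts within a bout. It would hardly explain returning to the same counterbalanced lever day after day, abandoning it in extinction and selecting it again when light returns.

Does the lack of a timeout let the tissue overheat? Pulses of 10 ms at 25 Hz give a 25% duty cycle, so 20 mW averages about 5 mW over a train lasting roughly 0.64 seconds. Even continuous pressing cannot push the average much higher. Modest local warming is possible and can alter firing, but sustained exposure only arises once a mouse is already pressing avidly. The fluorophore controls receive the same light per press, so if warmth or a visible flash were enough to establish a preference, they should acquire one too.

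I also wonder whether the neurons will follow every pulse. Dopamine cells may miss spikes at 25 Hz, and release can decline over consecutive trains. That would matter for a claim about a particular firing rate or dopamine dose. Here the statement concerns only this stimulation in this setup, and it holds whether or not each pulse produces a spike. Histology will establish where the opsin and fibres were.

Are ten mice per group enough, especially without a cue? Stimulation follows the press immediately, which makes the relationship easy to learn, and self-stimulation of these neurons is typically a large effect. Slow learning would in any case threaten a false negative, whereas the question assumes a preference has appeared.

Yes, that outcome would support the grant statement, and I am very sure of it. An opsin-dependent preference that extinguishes and returns demonstrates reinforcement, so run the cohort as designed.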